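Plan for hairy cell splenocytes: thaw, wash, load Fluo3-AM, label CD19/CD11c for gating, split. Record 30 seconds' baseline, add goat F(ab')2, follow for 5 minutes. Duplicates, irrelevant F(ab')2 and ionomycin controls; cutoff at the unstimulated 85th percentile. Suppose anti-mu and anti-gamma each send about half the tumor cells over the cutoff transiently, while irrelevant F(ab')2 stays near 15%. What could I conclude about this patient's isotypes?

Anti-immunoglobulin flux assays assume that the antibody being cross-linked is the cell's own receptor. Hairy cells carry plenty of Fc receptors, so adsorbed patient IgG deserves a thought. Your F(ab')2 reagents won't engage those receptors directly, but anti-gamma could cluster IgG already sitting on them. Monomeric IgG comes off low-affinity receptors readily during washing and dye loading, though, and enough would have to remain to trigger a response as widespread as that to anti-mu. This is less likely than signalling through surface IgG, especially as expression of several isotypes is a recognised feature of hairy cell leukemia.

The gating antibodies could also signal, since CD19 is a co-receptor. However, every aliquot carries them, and the irrelevant F(ab')2 stays at the 15% expected from your cutoff. They might adjust the size of the response, but they can't by themselves explain a transient that follows only anti-mu or anti-gamma. Do check that the goat reagents are heavy-chain specific and adsorbed against mouse immunoglobulin, so that they can't bridge light chains or your gating antibodies.

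The remaining risk is reading too much into the percentages. Half the cells above a cutoff that 15% already exceed means roughly 35–40% responding above background. Because you stimulate separate aliquots, those could be the same cells or different subsets, and cells below the cutoff needn't lack the receptor.

You could reasonably conclude that this patient's tumor population expresses both surface IgM and surface IgG, and that each can signal to mobilise calcium in a substantial fraction of cells. Coexpression on individual cells is plausible, but showing it would take dual mu and gamma staining within the tumor gate. The experiment says nothing about IgD or IgA.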